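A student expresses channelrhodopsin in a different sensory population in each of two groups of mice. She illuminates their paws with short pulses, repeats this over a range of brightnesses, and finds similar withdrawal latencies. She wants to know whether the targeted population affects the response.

**1. Why is her question still open?**

She never varied the light's time course. Sudden onsets synchronize firing and can obscure differences between populations.

**2. What should she add?**

She should give every mouse seven or more identical linear 15 s ramps, counterbalanced with pulses. The faster group should withdraw around 1–2 s, and nonresponses should be retained as censored.

**3. What should she compare?**

She needs each mouse's median latency and coefficient of variation (SD/mean). Groups may differ in speed, consistency, both or neither, and medians alone miss erratic responding.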